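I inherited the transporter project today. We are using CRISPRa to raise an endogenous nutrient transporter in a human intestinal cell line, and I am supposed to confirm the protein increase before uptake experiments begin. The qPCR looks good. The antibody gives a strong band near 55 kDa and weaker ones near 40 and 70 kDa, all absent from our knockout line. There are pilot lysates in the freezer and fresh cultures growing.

Ordinarily I would measure the strongest band or add all three, but that assumes they all grow with transcription. Our knockout tells me only that they require the gene. CB1 is my warning here: after Cnr1 activation in mouse neurons, the Immunogenes antibody's faint ~45 kDa band can climb two- to fivefold while its dominant ~33 kDa band stays put. Labs do not all agree on that, and I cannot assume my heaviest or faintest band will respond. I have to check.

First I will dilute the pilot lysates to find where each band reads linearly, especially the strong one. Then I will normalize each to loading and divide by its own control mean. Whichever responds becomes my declared readout, to be confirmed in the fresh cultures so that I am not just selecting noise.

All three go in the report, labeled by mass. I want the same direction as the qPCR, without demanding the same magnitude, and I will order a second antibody as a cross-check.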